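Turn off the lights in an MRI room, see the same radio noise, and you might acquit the lighting. You could be wrong. Dark fittings can still interfere with faint signals, probably because their electronics remain powered. To find out, you have to disconnect the circuit at the breaker.

Now take a bacterial enzyme that helps make the vitamin biotin. Destroy its catalytic serine, produce plenty of it, and the cells may grow anyway. Was the serine unimportant? No, the feeble activity left over meets a tiny demand. In each example, we think we've taken something away, see no change, and dismiss it while it is still at work.

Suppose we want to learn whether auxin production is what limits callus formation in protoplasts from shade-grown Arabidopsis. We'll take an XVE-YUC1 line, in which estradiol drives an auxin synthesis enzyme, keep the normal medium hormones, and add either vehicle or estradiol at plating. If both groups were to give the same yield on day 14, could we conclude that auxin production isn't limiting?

Ask yourselves what we have actually removed in the vehicle group. We've only used the wall switch, and the construct is still wired in. And callus formation resembles the biotin requirement in that a small supply goes a long way. Leaky YUC1 alone can lift the yield. Both groups might therefore have been relieved of the very limitation we're about to deny.

So we need wild type from the same shade, isolated alongside and treated identically. Compare the genotypes untreated, with vehicle, and at 0.1, 1 and 5 µM estradiol, across three isolations. If the uninduced line wins, measure its transcript and confirm with an independent line. And before accepting any negative answer, induce separate wells just before the first divisions, typically day 4, because plating can be the less effective moment.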